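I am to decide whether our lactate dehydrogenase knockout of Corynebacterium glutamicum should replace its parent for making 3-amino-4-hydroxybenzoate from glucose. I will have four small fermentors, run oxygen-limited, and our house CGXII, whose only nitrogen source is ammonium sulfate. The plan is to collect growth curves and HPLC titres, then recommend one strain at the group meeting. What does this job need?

First, I must put urea in the medium before judging the knockout. Without urea it grows poorly while still outproducing its parent, so growth curves alone would have me discard the better producer. Urea improves its growth, for unknown reasons, enough to match the parent early in fed-batch.

The evidence covers just one strain, and urea's effect on production is unsettled, so I'll measure biomass and titre for both strains, with and without it, in replicate. If it helps growth without costing titre, both get it in fed-batch. I'll recommend whichever gives better titre and yield in that shared medium.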